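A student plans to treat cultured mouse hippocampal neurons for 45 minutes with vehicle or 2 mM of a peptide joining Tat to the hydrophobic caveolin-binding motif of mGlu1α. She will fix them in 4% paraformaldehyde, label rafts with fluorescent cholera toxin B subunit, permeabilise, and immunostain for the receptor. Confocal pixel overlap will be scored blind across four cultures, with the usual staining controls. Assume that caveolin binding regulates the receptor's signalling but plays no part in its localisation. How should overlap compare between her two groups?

The striking detail is the 2 mM dose. Tat peptides are normally applied at roughly 1–20 µM, so this is at least a hundredfold higher. Joining cationic Tat to a hydrophobic motif also creates an amphipathic molecule that can insert into and disrupt membranes. At this concentration, 45 minutes is ample time for it to injure neurons, and it may also aggregate on them.

If the peptide only displaced caveolin, the stated assumption would predict equal overlap. Here, however, treated neurons will probably be leaky, with blebbed membranes and beaded dendrites. Both GM1 and receptor staining are likely to be disturbed, so overlap may well differ, in a direction that cannot be predicted. Blind scoring and staining controls would not stop that damage from being mistaken for a role of caveolin in localisation.

She should check whether 2 µM was intended, titrate in the low micromolar range with a dye-exclusion test, and include a Tat peptide with a mutated motif. At a tolerated dose, overlap should match vehicle.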